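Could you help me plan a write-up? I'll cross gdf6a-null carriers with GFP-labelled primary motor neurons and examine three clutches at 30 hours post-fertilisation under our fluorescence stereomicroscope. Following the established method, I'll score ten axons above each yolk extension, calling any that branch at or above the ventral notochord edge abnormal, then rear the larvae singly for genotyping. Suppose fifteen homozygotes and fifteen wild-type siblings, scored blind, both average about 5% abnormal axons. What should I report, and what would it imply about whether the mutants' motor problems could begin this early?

I start with the gene product. Carrier mothers can supply gdf6a RNA to homozygous eggs, which might mask an early requirement. I would expect little to remain when motor axons grow out, and the later-affected mutants receive the same supply, so the comparison still suits your question.

Next I follow the axon into the image and the score. A stereomicroscope can miss fine branches, and this criterion leaves out distal branching, stalled growth, synapses and transmission. Finding 5% abnormal in wild types suggests that conspicuous branches are visible, so a large increase should show. Synaptic or functional defects, however, could be severe without changing this number.

Then I follow the embryos to genotyping. Losing the worst-affected homozygotes could erase a difference, but these mutants can reach adulthood, so I doubt that matters. Recording deaths and genotype ratios would confirm it.

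I would report no detectable increase in abnormal proximal branching of primary motor axons at 30 hours, with about 5% in each genotype, from fifteen embryos and 150 axons per group across three clutches. Give the difference with its embryo-level confidence interval, which I roughly estimate at five percentage points either way. This argues against a substantial early branching defect, but leaves open whether motor problems begin this early, since movement and synapses were not measured. Testing that would take coiling or touch-response assays and neuromuscular junction staining.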